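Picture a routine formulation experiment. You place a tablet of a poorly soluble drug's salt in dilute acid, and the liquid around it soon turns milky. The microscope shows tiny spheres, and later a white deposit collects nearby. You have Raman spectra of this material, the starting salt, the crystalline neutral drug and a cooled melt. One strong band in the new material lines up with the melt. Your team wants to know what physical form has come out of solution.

A specialist would notice that you have only one crystal reference for the neutral drug. Your band argues against that form, but another polymorph could have its band exactly where the melt does. The spheres settle nothing either, because droplets can crystallize within minutes and stay round. You need an independent test of crystalline order, at each place and time.

Begin by sampling the tablet surface, milky liquid and deposit separately throughout the run, since crystals may grow inside or outside droplets. Measure immediately, while wet. Record pH too, because dissolving salt can neutralize the acid and redissolve the product.

Next, compare entire spectra with all three references, including the C–H region at 2850–3100 cm⁻¹. Amorphous drug should reproduce the melt's broad bands everywhere, while shifts or shoulders suggest another form. Average about five differently oriented reference crystals, as orientation alters intensities but not positions.

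Now comes the decisive step, however good the match. Look for second harmonic generation, or SHG. Crystals lacking an inversion center, including enantiopure ones, can double the light's frequency, whereas amorphous material gives no bulk signal. Confirm a narrow peak at half the excitation wavelength to exclude fluorescence. Leftover salt may also respond, so overlay a Raman image, preferably using stimulated Raman for speed.

If the field is dark, rotate the polarization to catch unfavorably oriented crystals. For centrosymmetric crystals, including many racemates, or if you lack the instrument, use polarized microscopy or diffraction.

Finally, confirm any suspected polymorph by powder X-ray diffraction, remembering that drying can change it. Repeat the experiment, because another run may give another form or a mixture.

The evidence for this mistake comes from one drug, so its frequency is unknown. Check yours, and say "amorphous" only when the whole spectrum matches the melt and a suitable test finds no order.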